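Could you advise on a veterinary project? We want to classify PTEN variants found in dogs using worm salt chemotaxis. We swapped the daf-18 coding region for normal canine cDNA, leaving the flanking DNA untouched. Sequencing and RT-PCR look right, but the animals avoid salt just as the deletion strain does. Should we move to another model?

Such results can arise when a cDNA between the worm's own promoter and 3′ UTR is transcribed but, possibly, yields too little protein. The dog protein may still work at single copy. Rebuild using the arrangement that rescues with human PTEN: daf-18 promoter, GFP::T2A, PTEN with its stop codon, unc-54 3′ UTR, and the selection cassette left in downstream. Copy everything, since the decisive feature is unknown. Support comes from only that human gene, so test your normal canine version beside wild type and a matched null before making variants.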